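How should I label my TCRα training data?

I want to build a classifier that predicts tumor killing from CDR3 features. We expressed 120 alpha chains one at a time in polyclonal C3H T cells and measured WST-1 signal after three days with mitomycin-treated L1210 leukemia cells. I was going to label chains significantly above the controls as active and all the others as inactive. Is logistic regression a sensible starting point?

Those labels could put something like half your true killers in the inactive class, because T cells can destroy a tumor without proliferating against it. Before fitting anything, screen in parallel against arrested DBA/2 splenocytes, which carry L1210's haplotype, with C3H splenocytes as controls. Send chains positive on either splenocytes or tumor to a killing assay. Label them active only if they kill L1210 beyond control T cells and spare a syngeneic tumor. My estimate has thin support, so assay some double negatives as well, and mark untested chains as unknown.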